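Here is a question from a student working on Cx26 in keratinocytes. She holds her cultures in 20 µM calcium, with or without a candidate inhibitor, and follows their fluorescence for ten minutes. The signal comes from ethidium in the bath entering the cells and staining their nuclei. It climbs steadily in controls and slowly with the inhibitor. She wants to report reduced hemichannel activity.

Should that 20 µM bother us? It would if she were restoring calcium and integrating the response of a calcium indicator. In that experiment, most of the signal belongs to a late wave, possibly released from internal stores, and such a low starting level can remove it. You would then begin nearer 60 µM and check that the wave survived.

But look at what is glowing. Ethidium passes through open channels, binds nucleic acids and accumulates. No calcium wave is needed to turn that entry into light, so she can keep her buffer and analyze the data in the ordinary way.

She should subtract background, fit a straight line to the linear part of each trace, and compare slopes across independent cultures. Cells without induced Cx26, and cells given a known blocker, will show how much dye enters by other routes. She should also exclude damaged cells, which stain regardless of their channels. If those controls behave, the shallower slope supports just what she thinks it does, which is that the compound reduces uptake through hemichannels.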